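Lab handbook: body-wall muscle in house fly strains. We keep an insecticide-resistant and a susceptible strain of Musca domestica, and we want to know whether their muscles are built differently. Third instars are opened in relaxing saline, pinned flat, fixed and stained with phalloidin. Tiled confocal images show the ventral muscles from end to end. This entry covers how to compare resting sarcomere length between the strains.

The usual approach is to compare strain means, trusting the shared instar to make the animals equivalent. But size varies within an instar, and in Drosophila sarcomeres lengthen as larvae grow. A smaller strain can therefore look defective. The bias is roughly the slope of sarcomere length on fibre length, times the gap in mean fibre length.

1. Choose larvae of similar size and shape. Shape matters too: Drosophila's Tubby marker itself shortens sarcomeres.
2. Use one identified muscle, recording sarcomere length and attachment-to-attachment length. Pin consistently, since stretch raises both.
3. Plot the two lengths against each other for each strain in a pilot. The relationship is a correlation on which labs disagree, so it needs checking in Musca.
4. **Fix one fibre-length window for both strains before the main comparison.** This step does most to remove the bias. The 400–500 µm used in Drosophila is only a practical choice, so set yours where the pilot ranges overlap. If they barely do, collect better-matched larvae.
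5. Dissect spare animals to cover exclusions. Average eligible fibres per larva, compare strains and report the number excluded.
6. Confirm that fibre lengths are balanced, since strains can sit at opposite ends of a window. Fit `sarcomere_length ~ strain + fibre_length + batch` to larval means and test for unequal slopes. A difference lost on matching may be size alone.
7. If a strain's fibres may be intrinsically short, as in hypercontraction, matching could conceal a real effect. Report matched and unmatched results, and compare body mass.
8. Measure crawling before calling an effect direct, because reduced contraction can lengthen sarcomeres. Stain myosin, because the A-band can change along with the I-band.
9. Do not offer sarcomere counts as confirmation. In equally long fibres, shorter sarcomeres must be more numerous.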